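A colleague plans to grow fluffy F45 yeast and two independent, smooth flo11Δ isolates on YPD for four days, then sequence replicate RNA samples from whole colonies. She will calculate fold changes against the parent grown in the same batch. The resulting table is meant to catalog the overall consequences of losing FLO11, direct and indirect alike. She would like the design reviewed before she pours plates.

A further control would be needed if she meant to attribute these changes to visible smoothness. In F45, cis3Δ colonies are also smooth yet change expression far less, so flo11Δ alone overstates what smoothness does. Her table, however, covers everything that follows from FLO11 loss. A change belongs there whatever route connects it to the deletion, and the mutant against its parent measures exactly that. Independent isolates and a parent from the same batch are already in place. She should pour the plates and proceed as planned.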